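A cell biologist who doses a sealed epithelial sheet from above naturally assumes that any cell expressing the reporter belongs to the sheet. But rare positives can be stray cells resting on top. Flow cytometry and flattened images merge the two, overstating delivery, whereas side views separate them.

A virologist may similarly take nuclease-resistant RNA in a band of purified shells for cargo, although cellular RNA turns up at that position even without shells. Both researchers have evidence of proximity and read it as evidence of belonging.

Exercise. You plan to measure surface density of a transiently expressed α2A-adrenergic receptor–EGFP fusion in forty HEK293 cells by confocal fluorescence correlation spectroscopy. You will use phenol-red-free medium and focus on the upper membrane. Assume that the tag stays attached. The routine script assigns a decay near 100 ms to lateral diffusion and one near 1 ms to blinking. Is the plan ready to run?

Solution. The script places every detected molecule in a membrane 10 nm thick, yet the focus spans about 2 µm. It merges compartments as the flattened image and the gradient band do. The plasma membrane corresponds to the sheet or shell, and receptors on internal membranes to the stray cells or unpackaged RNA. These receptors will swell the surface density, and their motion will be reported as a dark fraction.

The script therefore needs changing. The 1 ms decay can be intracellular receptor diffusion even when no tag is cleaved. A side view cannot resolve anything as thin as this membrane, so separate the pools by their motion. Fit slow 2D plus fast 3D diffusion, multiplied by photophysics started at 5–10 µs. Expect roughly a fifth to a third of the diffusion amplitude in the fast term. Before running all forty cells, double the pinhole diameter on a few, and accept the diffusion assignment only if the fast time lengthens.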